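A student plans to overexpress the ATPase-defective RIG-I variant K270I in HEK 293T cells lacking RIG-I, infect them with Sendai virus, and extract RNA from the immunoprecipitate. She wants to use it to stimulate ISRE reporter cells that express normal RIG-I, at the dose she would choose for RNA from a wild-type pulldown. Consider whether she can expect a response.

Question 1. When does a RIG-I pulldown give plentiful but inactive RNA?

Answer. This happens with overexpressed E373Q from Sendai- or measles-infected 293T cells. That mutant binds ATP but cannot hydrolyze it.

Question 2. Does her variant share the problem?

Answer. No. K270I is an ATP-binding mutant, and its RNA from Sendai-infected cells stimulates about as well as wild type's. An ATPase defect alone does not predict inactivity.

Question 3. How should she proceed?

Answer. She should expect a clear response and transfect her usual dose, with a GFP pulldown defining background.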